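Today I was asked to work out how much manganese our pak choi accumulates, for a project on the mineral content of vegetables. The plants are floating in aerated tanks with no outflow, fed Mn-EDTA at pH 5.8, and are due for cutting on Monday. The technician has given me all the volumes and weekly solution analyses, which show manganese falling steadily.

The element is manganese, and every measurement so far comes from the water. Of the amount that vanished, none to over half could be absent from the plants, even with EDTA at this pH. I cannot assume the roots have it either.

On Monday I will separate young leaves, mature leaves, stems and roots, then dry, weigh and analyze them. Summing dry mass × manganese concentration will give accumulation. Until then, I will label the depletion "at most this much" and leave it undiscounted, since no fixed factor is reliable.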